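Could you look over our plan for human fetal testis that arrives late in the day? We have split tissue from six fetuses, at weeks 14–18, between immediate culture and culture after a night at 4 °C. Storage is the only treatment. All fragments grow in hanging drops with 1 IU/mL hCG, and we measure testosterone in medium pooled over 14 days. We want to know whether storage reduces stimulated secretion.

Keep hCG in both arms. It becomes a concern when you model androgen deficiency with ketoconazole, because stimulation may offset a partial enzyme block. Laboratories disagree on that effect, so test with and without hCG if you ever add the drug.

Your cultures contain no inhibitor, and stimulated secretion is the outcome you want. Average the fragments in each arm for each fetus, calculate the percentage loss as 100 × (1 − stored/fresh), and run a paired test across the six fetuses. Report the loss with its confidence interval.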